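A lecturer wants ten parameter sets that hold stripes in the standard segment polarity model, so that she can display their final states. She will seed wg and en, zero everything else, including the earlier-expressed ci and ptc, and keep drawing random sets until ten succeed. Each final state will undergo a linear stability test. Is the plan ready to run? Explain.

Slowly fading stripes might be mistaken for stable ones, but the stability test excludes them. A subtler issue is that components present in the embryo begin empty. In a system with alternative stable states, their delayed appearance can redirect the outcome permanently. Here WG can switch on en ahead of its repressor CN, so many sets capable of holding stripes will be rejected.

That would distort an estimate of how common such sets are. The lecturer, however, needs only examples, and claims neither a frequency nor a representative sample. A stable striped state is valid however it was reached, and each wrongful rejection merely prompts another draw. She should run the plan as written and keep the first ten that pass.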